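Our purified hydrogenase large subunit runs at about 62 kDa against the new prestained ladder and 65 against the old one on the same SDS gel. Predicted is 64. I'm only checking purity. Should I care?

No, both readings agree with 64 kDa. SDS gels only estimate mass to within about 5 to 10%, and prestained ladders commonly disagree by a few kDa because the attached dye changes how the markers migrate. Since both ladders were on the same gel, the difference comes from the standards.

Pick one ladder, note it in your records, and report the band as approximately 64 kDa. If you ever need a closer estimate, use an unstained ladder, or intact mass spectrometry if the question is whether the C terminus has been processed.

For purity, what matters is the rest of the lane. I'd run about 1 µg and 5 to 10 µg side by side and stain with Coomassie. The light load shows whether the main band is really single, and the heavy one brings up minor contaminants. If you purified the whole enzyme, expect the small subunit too, often around 30 to 35 kDa. If the lanes are otherwise clean, carry on with the prep.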